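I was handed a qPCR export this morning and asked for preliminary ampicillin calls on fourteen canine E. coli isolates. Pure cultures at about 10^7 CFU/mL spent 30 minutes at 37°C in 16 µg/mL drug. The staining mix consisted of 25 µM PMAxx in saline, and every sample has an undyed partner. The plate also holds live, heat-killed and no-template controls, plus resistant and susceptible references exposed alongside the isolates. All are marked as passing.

The usual first move is to subtract the undyed Ct from the dyed Ct and read a large difference as susceptibility. Is there any reason I shouldn't?

That reading can fail when ampicillin-exposed cells receive Gram-negative enhancer with the dye. Resistant cells can then lose signal too, while live and heat-killed controls look perfect. But this mix was just PMAxx in saline, so that combination never occurred. Dye alone would concern me with tetracycline, where susceptible cells can go on excluding it, but this plate is all ampicillin. The exposed references also passed, which shows that the staining separates known resistant and susceptible cells in this run.

I'll go ahead with the ordinary analysis. For each isolate I'll compute ΔCt = Ct with dye − Ct without dye. Values near those of the live control and exposed resistant reference get called resistant. Clearly larger values, like the exposed susceptible reference's, get called susceptible. Anything ambiguous goes to broth microdilution.

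There is no need to restain or add conditions. I'll label the fourteen calls presumptive, as usual for this rapid test, and send the table today.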